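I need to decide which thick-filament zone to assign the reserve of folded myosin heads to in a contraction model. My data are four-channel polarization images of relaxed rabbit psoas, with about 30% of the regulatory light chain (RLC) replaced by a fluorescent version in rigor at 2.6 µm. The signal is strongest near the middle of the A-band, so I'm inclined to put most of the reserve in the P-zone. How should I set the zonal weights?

Separate the amount of label from its orientation before assigning any weights. During your exchange, overlap began about 0.2 µm from the M-line (1.3 minus 1.1 µm of thin filament), leaving much of the P-zone open. Such regions tend to take up more protein, as the I-band does with troponin C. Accessibility seemingly beats any strain-assisted RLC release. Weighting by brightness would build your labeling procedure into the contraction model.

Estimate each zone's label density ρ by fitting total intensity with your measured point spread function (PSF), beginning with 10% nonspecific signal. Other groups' results are mixed, so check that this improves on uniform labeling.

Then calculate P2 = (3⟨cos²θ⟩ − 1)/2 from your four channels, θ being the probe's tilt from the filament axis. Recover zonal values by fitting the convolution ratio, observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ].

If two states suffice and you have reference values for both, the folded fraction is (P2 − P2_open)/(P2_folded − P2_open). Multiply it by the zone's anatomical head count, and confirm that uniform ρ gives similar weights.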